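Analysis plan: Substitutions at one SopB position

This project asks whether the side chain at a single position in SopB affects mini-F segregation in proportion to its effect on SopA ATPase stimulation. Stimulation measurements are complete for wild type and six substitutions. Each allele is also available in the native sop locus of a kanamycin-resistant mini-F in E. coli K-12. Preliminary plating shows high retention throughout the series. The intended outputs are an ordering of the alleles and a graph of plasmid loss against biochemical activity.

The primary ranking will come from supplying sopAB on a separate plasmid. Our existing constructs express it beside sopC, which can compress defects even with constitutive transcription. Separation may enlarge slight effects to two or three orders of magnitude.

Each operon will be expressed from a lac promoter on pSC101, in a Lac-repressor-free host grown in minimal glycerol. The reporter mini-F will retain sopC and lack sopAB and killing genes. Mutant measurements will begin only once wild type fully stabilizes the reporter and empty vector defines the ceiling.

Selecting only for pSC101, we will score the reporter-bearing fraction F at early and late generations n. The endpoint will be L = 1 − (Fₙ/F₀)^(1/n), expressed relative to wild type and plotted against wild-type activity divided by mutant activity.

Alleles with abnormal protein abundance, copy number, DNA binding, SopA binding or self-association will be interpreted separately. Native-locus rates will accompany every ranking as the measure of natural tolerance. We will infer no minimum cellular activity from either layout.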